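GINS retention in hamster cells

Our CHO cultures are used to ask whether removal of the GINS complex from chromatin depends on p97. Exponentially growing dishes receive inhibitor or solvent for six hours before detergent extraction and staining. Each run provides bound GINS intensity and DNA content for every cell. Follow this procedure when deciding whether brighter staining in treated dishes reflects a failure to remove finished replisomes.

1. Pulse parallel dishes with 10 µM EdU for 20–30 minutes before dosing. This marks a cohort to follow. Final DNA profiles are insufficient because they stay unchanged if all phases stall together.
2. Fix one dish as the baseline. Wash the rest to end labelling, and add drug or solvent.
3. Sample halfway, at six hours, and when pilot controls finish replication, so that any delay has time to show.
4. Stain EdU and DNA to locate the cohort, and phospho-histone H3 to detect a loss of mitotic cells.
5. Score undivided labelled cells as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls must move from roughly 0.5 towards 1 for the comparison to count. Tally labelled cells at 4N or back in G1, since they have advanced furthest.
6. Pulse separate dishes at the endpoint to measure remaining synthesis.
7. Attribute excess G2 GINS to failed removal only if progress and synthesis are normal, because stalled forks also contain GINS. Confirm with LRR1 or UBXN7 depletion.
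8. Repeat at each dose, since the evidence for this arrest comes from human lines and CHO cells may differ.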